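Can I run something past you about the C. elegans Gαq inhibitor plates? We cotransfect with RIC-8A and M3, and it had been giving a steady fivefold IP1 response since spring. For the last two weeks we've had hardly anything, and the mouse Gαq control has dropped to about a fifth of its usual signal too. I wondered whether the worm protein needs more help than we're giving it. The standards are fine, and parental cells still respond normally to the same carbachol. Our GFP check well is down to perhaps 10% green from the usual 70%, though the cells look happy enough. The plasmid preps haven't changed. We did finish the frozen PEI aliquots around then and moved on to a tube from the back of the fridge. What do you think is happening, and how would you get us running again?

The old PEI is almost certainly the culprit. GFP and mouse Gαq fell together when you changed tubes, so there's no reason to think the worm protein needs more help. PEI solutions can lose activity in the fridge.

Make fresh linear PEI at 1 mg/mL, adjust to pH 7, filter and freeze single-use aliquots. Compare old and new using GFP, trying 2:1, 3:1 and 4:1 PEI to DNA by mass, complexed for 15 minutes in serum-free medium. Include a commercial lipid reagent, which can also keep you running meanwhile. You'll know within 48 hours.

If every reagent fails, thaw early-passage cells and test for mycoplasma. Once GFP is near 70%, confirm the fivefold window with your usual plasmid mix, and repeat the last fortnight's inhibitor plates.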